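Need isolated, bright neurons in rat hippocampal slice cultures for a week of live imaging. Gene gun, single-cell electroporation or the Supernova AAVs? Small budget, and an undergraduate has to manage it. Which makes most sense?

I'd use the Supernova AAVs, provided you can get aliquots cheaply, because the undergraduate only has to pipette. Add about 1 µl of mix per slice in the first few days of culture, keeping the reporter near 10^12 vg/ml and trying the driver at 1:100, 1:1,000 and 1:10,000. Allow about two weeks for brightness, then pick the dilution giving a few isolated cells.

A gene gun is better if you can borrow one and would otherwise pay for custom virus. It labels cells within two or three days, though yield and damage vary. Single-cell electroporation suits targeting particular neurons, but takes weeks to learn.

Whichever you use, rehearse the imaging week on spare slices with low light and sterile handling, since phototoxicity and contamination are the main risks.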